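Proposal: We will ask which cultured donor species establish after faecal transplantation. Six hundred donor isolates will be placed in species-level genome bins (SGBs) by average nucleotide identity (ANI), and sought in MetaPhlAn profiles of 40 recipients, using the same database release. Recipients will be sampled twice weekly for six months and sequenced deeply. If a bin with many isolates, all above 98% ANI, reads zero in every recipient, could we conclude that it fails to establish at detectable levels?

Review: Many readers would worry about missing the period of colonisation, but twice-weekly sampling for six months answers that.

My concern is that the organism is named by one system and searched for by another. An empty result then has two explanations: the thing is absent, or the second system calls it something else. Because a naming difference recurs in every sample, it can look like an impressively reproducible finding.

Your isolates get their names from whole-genome comparison, and the recipients' organisms get theirs from marker genes. These can yield different SGBs for every isolate in a bin, and neither a common database nor 98% ANI guarantees agreement. Zeros in all forty recipients could thus lead you to report a successful coloniser as a failure.

To make the conclusion defensible, establish what MetaPhlAn reports when each organism is certainly present. Before linking the data, simulate reads at tenfold coverage from several randomly chosen genomes per bin, one genome at a time. Include every isolate that misses the ANI cutoff, since the profiler may still place it. Use the recipients' read length, software version, database and settings. Move a bin to the profiler's label when all tested members point there, and profile all members when they conflict. Interpret a zero only under the reconciled label, and only for an isolate detectable from its own reads. Otherwise, report its establishment as unknown.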